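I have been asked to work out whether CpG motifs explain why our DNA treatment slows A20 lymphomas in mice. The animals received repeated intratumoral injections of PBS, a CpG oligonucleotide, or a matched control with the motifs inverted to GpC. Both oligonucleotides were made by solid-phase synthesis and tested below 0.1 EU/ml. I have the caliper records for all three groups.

Can I credit the sequence? With kit-purified plasmid I would hesitate, because bacterial immunostimulants can apparently accompany the DNA and slow tumors despite a negative endotoxin test. I would then repurify with Triton X-114 before saying anything about CpG. These oligonucleotides came off a synthesizer, though, so there was never a bacterial lysate to carry anything over. Extraction has no job here. I will compare growth curves as usual, accounting for repeated measurements, and read the difference between the CpG and GpC groups as the contribution of the motifs.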